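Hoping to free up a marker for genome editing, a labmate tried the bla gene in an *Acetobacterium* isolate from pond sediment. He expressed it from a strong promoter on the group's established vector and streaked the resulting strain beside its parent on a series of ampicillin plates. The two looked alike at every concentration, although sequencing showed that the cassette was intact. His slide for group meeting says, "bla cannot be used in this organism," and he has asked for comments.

Repeat the comparison with carbenicillin, and try both drugs in liquid culture, before showing that conclusion. Failure on ampicillin plates does not rule out protection against a related drug or in another medium. Titrate each drug independently from 0.5 to 50 µg/ml, using steps of 5 between 5 and 25, because the useful range may span less than a doubling. Look for doses that stop the parent completely while the bla strain grows, and confirm them with fresh transformants and a no-DNA control. For now, the slide should say, "Unsuccessful on ampicillin agar; other conditions still to be tested."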